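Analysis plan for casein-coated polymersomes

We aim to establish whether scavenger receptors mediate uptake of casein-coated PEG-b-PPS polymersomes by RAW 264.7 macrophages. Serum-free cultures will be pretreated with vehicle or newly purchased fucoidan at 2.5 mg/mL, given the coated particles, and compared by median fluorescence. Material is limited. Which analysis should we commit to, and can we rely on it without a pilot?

We will also test bare polymersomes with vehicle and the same fucoidan dose, since high-dose fucoidan raises their uptake in this system. Against a bare rise, decreased coated uptake will support a coating-dependent route, while flat or increased uptake cannot exclude receptors.

That design and interpretation need no pilot. The rise is known with only one supplier's fucoidan, however, and inhibition of casein-coated particles at this dose cannot be assumed. We will commit to the four groups now, and check both responses, viability and surface SR-A1 in the first run.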